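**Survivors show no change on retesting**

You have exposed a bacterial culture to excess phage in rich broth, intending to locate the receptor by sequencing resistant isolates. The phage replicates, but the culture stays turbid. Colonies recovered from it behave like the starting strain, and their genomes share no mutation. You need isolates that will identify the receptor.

Sensitive cells may display too little receptor in this broth and swamp the mutants, so screening more colonies rarely helps. Record 24-hour growth curves of the parent, with and without phage, in several media, including acetate minimal medium. Choose one with visible clearing and a low ratio of infected to uninfected curve area. Repeat the selection there, keeping that medium from preculture through purification and validation. Minimal medium does not always help, and the sparse evidence varies between laboratories, so verify clearing with your own strain at the growth phase you will infect.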